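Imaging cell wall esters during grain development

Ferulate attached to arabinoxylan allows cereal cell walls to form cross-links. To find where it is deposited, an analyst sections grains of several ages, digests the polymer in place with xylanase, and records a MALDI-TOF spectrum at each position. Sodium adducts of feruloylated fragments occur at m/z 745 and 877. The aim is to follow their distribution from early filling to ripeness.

Young wheat requires a second enzyme, acetylxylan esterase. Its arabinoxylan is so rich in acetyl groups that xylanase alone yields intense ions at 743 and 875. Their M+2 isotopes, about a tenth as intense, bury the faint feruloylated peaks and exaggerate early feruloylation. Applying a ferulate-sparing esterase with the xylanase removes this overlap, whereas alkaline treatment would strip the ferulate as well. The dose is increased until the acetylated ions disappear, and the signal persisting at 745 and 877 is then mapped. Ideally, every age receives the same digest.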